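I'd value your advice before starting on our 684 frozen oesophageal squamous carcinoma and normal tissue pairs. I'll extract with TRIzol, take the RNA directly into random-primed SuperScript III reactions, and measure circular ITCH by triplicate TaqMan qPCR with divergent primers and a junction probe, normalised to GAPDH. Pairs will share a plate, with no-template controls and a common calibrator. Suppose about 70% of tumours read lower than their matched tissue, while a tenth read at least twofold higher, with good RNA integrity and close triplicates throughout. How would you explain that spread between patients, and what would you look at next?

I first wonder whether the high tumours need a separate explanation. If the log2 tumour-to-normal ratios are roughly bell-shaped, 70% below zero and 10% above one imply a mean near −0.7 and a standard deviation near 1.3. That is a typical fall of about 1.6-fold with roughly 2.5-fold scatter, so one broad population could produce both observations. Triplicate noise of perhaps 0.2 cycles is much smaller.

Could carried-over DNA supply the high readings? Ordinary genomic DNA lacks the back-splice junction, and the primers face apart. A misprimed product would also need to bind the probe, while a rearrangement would generally retain intronic sequence. Even 1 ng of DNA is only about 300 haploid genomes, almost none offering a suitable template, against perhaps hundreds to thousands of circles in tens of nanograms of RNA. I would dismiss this as the cause, with a few no-RT reactions as confirmation.

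GAPDH matters more. It often rises in glycolytic tumours, and a 1.6-fold rise would account for the whole average shift. However, variation in GAPDH alone would have to be about 2.5-fold between pairs to explain all the scatter, so I suspect it contributes only part.

Then I compare production with loss. Circles form slowly and can persist for a day or more, so cells dividing every few days dilute them appreciably, while quiescent muscle and stroma accumulate them. Differences in proliferation and tissue content could readily give twofold changes in either member of a pair.

My likeliest reading is real variation between specimens around a modest decrease, reflecting ITCH expression, proliferation and cell composition, without evidence yet for a distinct high subgroup. I would first check whether high ratios come from high tumours or low normals. Then, in a subset spanning the range, I would measure linear ITCH and two or three validated reference genes, confirm RNase R resistance, and score tumour content and Ki-67 before testing associations with stage or outcome.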